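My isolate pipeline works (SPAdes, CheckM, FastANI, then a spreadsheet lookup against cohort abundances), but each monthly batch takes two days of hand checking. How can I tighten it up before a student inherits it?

I would turn your hand checks into explicit rules and have the pipeline show you only the isolates that break them. During the next batch, write down every decision you make and why. That list is both your specification and the student's troubleshooting guide.

Replace the spreadsheet lookup first, since it is probably the easiest place to make silent mistakes. A short R or Python script can join the sample sheet, CheckM results, FastANI hits and cohort abundances. Join on stable identifiers, using one maintained table linking reference accessions to abundance IDs, because species names change. Make it stop on duplicate IDs or lost rows, and distinguish "not detected in the cohort" from "no matching ID".

If the abundances come from MetaPhlAn, its marker genes can put even a strong FastANI match in a different species-level genome bin (SGB). Simulate reads from a few isolates per bin with ART and profile each using the cohort's version, database and settings. Adopt MetaPhlAn's label where it consistently differs, record both, and test every member if results are mixed. This can also place good genomes that miss the ANI cutoff.

Then label each isolate pass, review or fail, with a reason. Reasonable starting rules for a pass are at least 30-fold coverage, 95% completeness, under 5% contamination, fewer than 300 contigs, and ANI of at least 96% with 65% of fragments matched. Review anything with ANI of 94 to 96%, two species above 95%, or an unusual genome size. Fail clearly mixed or poorly covered assemblies, and send good genomes without a match to GTDB-Tk. Keep manual decisions in a separate overrides file so reruns preserve them.

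Once that works, wrap your existing commands in Snakemake, or Nextflow if that is what colleagues can support. Aim for one sample sheet, one configuration file and one command, producing a results table and a short review list. Keep it in Git and pin the software and database versions. Bactopia is a good alternative if nobody will maintain custom code, although you would still need the abundance join.

Before handing over, rerun two or three old batches and investigate every disagreement with your manual calls. Save a small test set containing a clean isolate, a mixed culture, a low coverage sample and a borderline species. Finally, have the student run a batch from the README alone while you are still around, and fix the instructions wherever they get stuck.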